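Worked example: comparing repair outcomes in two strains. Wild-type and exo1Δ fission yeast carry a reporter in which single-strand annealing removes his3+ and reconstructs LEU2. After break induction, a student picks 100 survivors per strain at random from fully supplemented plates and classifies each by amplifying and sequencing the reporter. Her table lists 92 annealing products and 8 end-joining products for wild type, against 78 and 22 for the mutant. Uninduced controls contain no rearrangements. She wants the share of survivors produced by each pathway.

The first thing to establish is how the outcomes were assigned. Counts from this reporter can mislead when they rest on growth without leucine, because a colony may hold a reconstructed LEU2 and still fail on the replica. Colonies lacking both marker phenotypes then need genotyping before they are credited to any pathway. Here every assignment already comes from a junction sequence, and the colonies were picked without selection. Marker expression played no part, so the counts can be used directly.

Divide each count by the number of survivors examined. Annealing accounts for 92% in wild type and 78% in the mutant, and end joining accounts for 8% and 22%. There is no uninduced background to subtract. Attach a binomial confidence interval to each proportion, compare the strains with Fisher's exact test, and confirm the difference in independent inductions.

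The student can report that end-joining products make up a larger share of her mutant survivors. To express this as events per induced cell, she would multiply each share by that strain's survival.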